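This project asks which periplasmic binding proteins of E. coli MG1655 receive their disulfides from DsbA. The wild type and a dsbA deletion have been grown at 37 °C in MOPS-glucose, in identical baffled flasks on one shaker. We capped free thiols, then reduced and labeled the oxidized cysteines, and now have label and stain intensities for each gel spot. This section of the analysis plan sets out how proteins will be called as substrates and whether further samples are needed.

A protein can be almost fully oxidized in an aerated dsbA mutant and still be a substrate, because disulfides also form without the enzyme, probably through air oxidation. For a stable protein, reduced fraction ≈ oxidation half-time / (oxidation half-time + doubling time). A 5-minute half-time with hourly doubling leaves only about 8% reduced, even in identical flasks.

We will therefore regrow both strains from thin inocula in sealed, completely filled 15 mL screw-cap tubes, beside a fresh shaken pair. Tubes will stay closed until harvest into ice-cold TCA (10% final), at OD600 0.4 or before growth plateaus, as judged from spares.

After normalizing to EF-Tu, GapA, AhpC and GroEL, we will divide wild-type by mutant label-to-stain ratios separately for each condition. Reproducible differences of 1.5-fold or more will define candidates.

Evidence for the oxygen effect is limited, so we will verify that mutant OmpA loses much more label when sealed. Each call will state its condition, since dependence at low oxygen does not establish a requirement in air.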